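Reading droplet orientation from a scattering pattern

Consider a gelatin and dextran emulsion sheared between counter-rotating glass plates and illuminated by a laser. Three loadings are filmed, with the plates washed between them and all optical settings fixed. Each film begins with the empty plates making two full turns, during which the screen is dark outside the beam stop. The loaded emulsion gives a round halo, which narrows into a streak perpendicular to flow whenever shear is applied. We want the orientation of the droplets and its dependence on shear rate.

A perpendicular streak can mislead when the glass or optics produce it themselves, sometimes at only a few plate angles. Here the screen stayed dark while both empty plates turned through every angle at the measurement settings. The streak also returns after washing and reloading, and it follows the applied shear. We can therefore assign it to the emulsion and analyze the pattern in the ordinary way, with no sector masks or further controls.

First, locate the beam center and define the flow direction as zero azimuth. Select unsaturated frames from the steady portion of each shear step.

Second, convert each pixel's distance r from the center to a scattering angle, θ = arctan(r/L), where L is the distance from sample to screen. The scattering vector has magnitude q = (4π/λ)sin(θ/2), where λ is the laser wavelength.

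Third, choose a band of q that lies outside the beam stop and shows the streak clearly. Average the intensity in small azimuthal bins around this ring, keeping the same band for every rate and loading.

Fourth, find the two maxima and measure their widths at half height above the baseline. Check that they are about 180° apart and agree among the loadings. Where the halo is too round to give reproducible maxima, report no angle.

Finally, translate the pattern into structure. An elongated object scatters most widely across its short dimension, so maxima at 90° and 270° indicate droplets whose long axes, viewed along the beam, lie along flow. Plot peak position and width against shear rate. Narrower peaks indicate greater elongation, more uniform orientation, or both.

The figure caption should give the q band and flow direction, and note that the empty rotating plates showed no streaks. The conclusion concerns micron-scale droplets. Whether the polymer chains within them are aligned is a separate question for a technique such as X-ray scattering.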